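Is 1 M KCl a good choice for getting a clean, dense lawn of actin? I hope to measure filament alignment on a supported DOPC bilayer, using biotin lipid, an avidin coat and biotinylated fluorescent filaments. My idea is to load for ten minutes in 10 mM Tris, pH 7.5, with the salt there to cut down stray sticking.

Use 50 mM KCl. On avidin-coated bilayers at pH 7.5, that gives you a thick lawn of biotinylated actin in minutes, while ten minutes at 1 M gives you next to nothing. The salt has to suit the linker: native streptavidin wants 1 M, and neutravidin accepts either.

To detect stray sticking, run a second chamber blocked with free biotin after coating, which should stay bare. Any later salt change needs a recount, since binding on avidin remains sensitive to it. For your alignment images, simply load, rinse and record at 50 mM.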